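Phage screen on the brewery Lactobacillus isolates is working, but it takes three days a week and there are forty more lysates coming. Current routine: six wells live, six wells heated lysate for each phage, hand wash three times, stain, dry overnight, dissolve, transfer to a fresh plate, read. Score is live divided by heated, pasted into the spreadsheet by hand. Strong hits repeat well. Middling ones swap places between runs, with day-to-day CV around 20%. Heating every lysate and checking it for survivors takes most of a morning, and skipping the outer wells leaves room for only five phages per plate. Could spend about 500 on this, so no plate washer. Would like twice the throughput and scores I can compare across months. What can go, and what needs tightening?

I'd drop the heated control from the first pass and cut to three wells per phage. Sixty inner wells then hold sixteen phages, six untreated controls, three blanks and three wells of a reference phage. Even with everything run on two separate days, that is eight phages per plate instead of five, and the heating morning disappears. Save heated lysates for confirming hits, as a separate treatment that can flag effects of spent medium and acid.

The transfer can probably go too. Read one batch before and after transferring, and if they agree, read in the original plate. Replace overnight drying with 30 to 60 minutes at 37 °C, or until dry. Those savings should cover an extra plate per run and double your throughput.

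Tighten washing and inoculum, the likeliest sources of noise. Spend the money on a multichannel if you lack one, otherwise on a single lot of plates and medium. Fix culture age, starting OD, phage dose and staining time, and try two gentle washes against three.

For comparisons across months, score the blank-corrected log ratio to untreated wells given an equal volume of plain medium, using a template that imports the reader file. Heated lysate can itself increase biofilm, so dividing by it can flatter a phage. That doesn't happen in every system, so compare a few heated lysates with plain medium before pooling old and new scores. Aliquot the reference phage, chart its score, and repeat plates where it drifts. A 20% CV is ordinary for this assay, so report strong, middling and inactive groups rather than ranking the middle.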